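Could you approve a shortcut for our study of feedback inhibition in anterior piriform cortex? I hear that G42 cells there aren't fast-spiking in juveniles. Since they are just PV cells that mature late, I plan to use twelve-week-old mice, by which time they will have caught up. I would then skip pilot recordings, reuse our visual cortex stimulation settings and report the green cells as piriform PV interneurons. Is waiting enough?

You can't rely on waiting. At roughly three to four weeks, these cells adapt strongly and have about seven times the input resistance, nearly three times the spike width and a third of the maximum rate of neocortical G42 cells. They are probably a small, distinct population, but late maturation is only one possibility. They could also be unusual PV cells or another type. The juvenile values can't be assumed for adults either, so you need measurements at twelve weeks.

1. Choose the line for your question. For piriform PV interneurons in general, use PV-Cre and confirm the label with PV staining. Its cells in layers 2/3 are fast-spiking. This choice matters most for your conclusion.

2. If you still want G42, cut slices from your adults that contain both piriform cortex and neocortex. Patch about five green cells in each under identical conditions.

3. Measure input resistance with small hyperpolarizing steps, then increase depolarizing steps gradually to obtain spike width and maximum rate.

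4. Compare both groups with published neocortical values. If both agree, plan with those values. If both are off, examine technique, age and the line. If only piriform differs, set your stimulation from your own recordings.

5. In that last case, stain for PV as well. Positive green cells suggest a local PV variant. Negative ones beside well-stained neighbors may be another type, immature or stained too weakly to detect, so that outcome would not prove your maturation idea.

6. Even if the adult cells are fast-spiking, compare their density and firing with local PV-Cre cells before treating them as representative. Record depth too. Juvenile G42 cells lie mostly deep, and when position, strain and fluorophore differ between lines, you cannot assign a contrast to the transgene alone.

I would order PV-Cre mice for the main study and use adult G42 animals only after this pilot.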